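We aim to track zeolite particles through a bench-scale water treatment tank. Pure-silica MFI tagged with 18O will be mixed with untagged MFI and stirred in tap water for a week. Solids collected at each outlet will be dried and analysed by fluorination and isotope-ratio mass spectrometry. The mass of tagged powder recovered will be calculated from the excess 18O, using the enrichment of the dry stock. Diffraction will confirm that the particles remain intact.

Calibrate recovery against tagged powder given the same water contact, agitation and drying. Despite hydrophobicity and undetectable silanols, silica zeolites exchange framework oxygen with liquid water at room temperature, while diffraction may show nothing. MFI could lose around a third of its tag in a week, which the dry-stock calibration would misread as missing particles. That estimate comes from limited uptake evidence, so we will measure the retained fraction directly, as the treated portion's excess 18O per milligram divided by the stock's. Each apparent recovery will be divided by that fraction.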